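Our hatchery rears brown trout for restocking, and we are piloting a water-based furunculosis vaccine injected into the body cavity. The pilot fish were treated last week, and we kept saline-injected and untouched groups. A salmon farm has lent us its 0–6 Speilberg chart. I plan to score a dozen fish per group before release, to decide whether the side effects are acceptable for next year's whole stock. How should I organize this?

Add separate columns for pigment and adhesions to that chart, each running from 0 to 3 for none, single, moderate and extensive. The salmon scale mainly measures adhesions and admits pigment only in its top two grades. Rainbow trout can develop dark spots after aqueous vaccines with no adhesions at all. The evidence is limited and brown trout may differ, so use your controls to find out.

Examine all groups at about three and ten weeks, preferably with their identities hidden. Look for swollen bellies before cutting, keep the incision clear of the needle site, and distinguish free fluid from leftover vaccine. Pigment is most likely in the fat just beneath that site.

No visual grade detects microscopic damage. Preserve the site and its fat, heart, liver, spleen and anterior kidney from healthy-looking fish too. Request hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue, which shows fibrin in red. Fibrin inside vessels suggests thrombosis, but compare same-day controls before blaming vaccination.

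For each date, report how many examined fish had each finding, and test scores by Kruskal–Wallis followed by Dunn's.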